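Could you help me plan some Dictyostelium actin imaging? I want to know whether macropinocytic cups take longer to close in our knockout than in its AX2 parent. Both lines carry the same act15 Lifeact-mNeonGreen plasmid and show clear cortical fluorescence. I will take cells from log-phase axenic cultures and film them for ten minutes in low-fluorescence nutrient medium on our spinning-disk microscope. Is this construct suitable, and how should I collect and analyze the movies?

Your construct is suitable. A free C-terminus on mNeonGreen becomes a concern during multicellular development, when much of the fluorescence can vanish by the slug stage. Your cells are growing and remain fed throughout the recording, and either Lifeact orientation works in that state. You can proceed with the lines you have.

1. Grow both lines at similar densities under the same selection, at about 22 °C.
2. Seed them sparsely in glass-bottomed dishes and let them attach. Give both the same time to settle in the nutrient imaging medium.
3. Use 488 nm excitation and a GFP emission filter. Choose the lowest power that shows cup rims clearly, and keep the settings identical between lines.
4. Select cells within the same moderate brightness range, since heavy Lifeact expression can alter actin dynamics.
5. Record a small z-stack every few seconds for the ten minutes, so that a cup leaving one focal plane is not mistaken for closure. Reduce the illumination if cells round up.
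6. In some dishes, add a red fluorescent dextran to confirm that the events you call closures produce internal, fluid-filled vesicles.
7. Score the movies without knowing the genotype. Closure time is the time of sealing minus the time the cup first appears. Record abandoned cups, and those still open when the movie ends, separately so that slow events are not silently dropped.
8. Repeat with independent cultures on at least three days. Summarize by cell and then by culture, and compare the lines using cultures as the replicates.

Revisit the design only if the project later extends to slugs. In that case, put mNeonGreen ahead of Lifeact and check its slug brightness against your present fusion and an Achilles control, because the developmental loss has not been consistent across laboratories. These movies require no new cloning.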